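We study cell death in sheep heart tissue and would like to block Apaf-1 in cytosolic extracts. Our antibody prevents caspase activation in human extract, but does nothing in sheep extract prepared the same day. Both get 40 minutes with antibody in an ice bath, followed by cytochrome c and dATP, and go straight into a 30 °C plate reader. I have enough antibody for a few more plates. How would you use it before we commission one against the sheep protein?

Spend it on testing a warm pre-incubation. Sheep Apaf-1 may bind so slowly in the ice bath that it is largely free when you trigger it. Binding afterward cannot undo caspase cleavage, and success in human extract does not show that your conditions suit sheep.

Divide each extract between ice and 30 °C, keeping your antibody dose and 40-minute wait. Add cytochrome c and dATP only when that time is up. Just beforehand, sample for a native gel blot to see whether increased binding accompanies any inhibition.

Extracts can activate or decay when warm. Include warmed, untriggered wells with and without antibody, plus warmed, triggered wells without antibody. If the extract does not survive warming, this approach is unsuitable.

For a partial block, extend the wait until the shift stops growing, and then increase the dose. With antibody in excess, occupancy levels off at C/(C + KD), where C is the binding-site concentration and KD is the dissociation constant.

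The support for this approach is narrow and comes from another protein, so let these plates decide the order.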